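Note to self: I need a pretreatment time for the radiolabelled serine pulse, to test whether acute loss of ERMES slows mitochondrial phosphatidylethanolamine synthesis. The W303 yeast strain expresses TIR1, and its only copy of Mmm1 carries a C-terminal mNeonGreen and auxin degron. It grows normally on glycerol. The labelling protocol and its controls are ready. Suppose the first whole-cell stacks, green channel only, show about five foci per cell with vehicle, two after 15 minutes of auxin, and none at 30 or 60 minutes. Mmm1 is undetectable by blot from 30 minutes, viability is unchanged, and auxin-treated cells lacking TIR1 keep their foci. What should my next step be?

At fifteen minutes I still have about two foci per cell, so depletion is incomplete. At thirty, the foci are gone and Mmm1 is undetectable by blot. Sixty minutes adds no visible benefit and allows more time for secondary changes in mitochondrial shape and lipid composition. That points towards a thirty-minute pretreatment.

If a well-executed pulse at that time misled me, the likeliest reason would be that I had mistaken disappearance of my marker for loss of ERMES function. The fluorophore is on the very protein being destroyed, so the green channel says nothing about Mdm12, Mdm34 or Mdm10. They might remain clustered, and the two membranes might remain close.

But would those remnants be working ERMES? Mmm1 is its ER anchor and part of its lipid-conducting machinery, and I have tagged the only copy. A lingering Mdm34 spot would not demonstrate a functional bridge. Building a strain with a second colour would tell me about disassembly, but would be unlikely to change my pretreatment time.

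The more damaging possibility is that the tag disappears while functional Mmm1 survives, which a blot against the tag would miss. I think that unlikely. The degron faces the cytosol, and ubiquitination should lead to extraction and degradation of the attached protein. Nothing here suggests a stable clipped product.

Bleaching or a direct effect of auxin on fluorescence fits poorly with the foci retained in cells lacking TIR1. Normal growth on glycerol argues that the tagged protein works beforehand, and unchanged viability argues against cell death. Other routes, including Vps13, could sustain lipid delivery, but that would be a biological result of the experiment and no reason to postpone it.

My next step is to run the serine pulse after thirty minutes of auxin, using the prepared controls and keeping auxin present throughout labelling. I will blot an aliquot taken as the pulse begins, to confirm that depletion holds in the labelling medium. I am confident that this is a sound time for testing acute ERMES loss, though much less sure how far phosphatidylethanolamine synthesis will fall.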